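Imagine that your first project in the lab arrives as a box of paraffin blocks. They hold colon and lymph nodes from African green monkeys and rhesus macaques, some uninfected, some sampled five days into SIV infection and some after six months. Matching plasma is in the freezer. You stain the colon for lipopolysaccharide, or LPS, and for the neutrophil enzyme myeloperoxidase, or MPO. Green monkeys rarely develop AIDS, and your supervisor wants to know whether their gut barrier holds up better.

Judge every animal against uninfected members of its own species. This choice matters most, because healthy green monkeys already have more LPS and MPO in the colonic lamina propria than healthy rhesus. They even overlap some chronically infected rhesus, although their epithelium is intact. Borrow a rhesus cutoff and you will diagnose disease in healthy animals.

How can that be? A stain shows what tissue takes up and retains, and which cells live there, as well as what leaks in. Perhaps green monkey phagocytes hold LPS and tolerate it, but that idea is untested.

So first, set a baseline for each species and tissue, keeping chronically infected rhesus as your positive control. Second, photograph about nine to twelve fields per animal at 200×. For LPS-core and MPO, divide positive area by tissue area, multiply by 100 and average the fields. Weigh any change against the variation between animals.

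Third, look at the barrier itself with claudin-3. Trace three or four stitched stretches of epithelium at 100×, and express damaged length as a percentage of total length. Fourth, add polyclonal anti-E. coli, which stains sparsely in green monkeys even where LPS is plentiful. Fifth, apply both microbial stains to the axillary node. Expect almost nothing in green monkeys, whereas chronically infected rhesus can have a great deal. Sixth, check the same animals' plasma for LPS, soluble CD14 and intestinal fatty acid-binding protein.

Now put it together. High, steady staining with unbroken epithelium and clean nodes means containment. A rise with breaks and distant spread means failure. Infected green monkeys should keep a flat LPS level, though your day-five samples may catch a brief MPO rise.

Our knowledge of this baseline rests on few animals, all adult Caribbean-origin males, and diet, microbiota or staining batch could contribute. Check it by staining your own controls side by side.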